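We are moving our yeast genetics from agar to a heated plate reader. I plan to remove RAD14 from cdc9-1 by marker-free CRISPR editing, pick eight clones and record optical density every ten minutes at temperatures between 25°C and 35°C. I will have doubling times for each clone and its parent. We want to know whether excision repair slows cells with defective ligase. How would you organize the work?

Measure ligase protein in every clone you score as rescued, and test a second repair gene before interpreting the curves. The cdc9-1 rad14Δ combination retains ligase at the restrictive temperature, and this recurs in independently built strains. Eight matching curves could therefore come from eight clones that have their enzyme back. Optical density reveals that no better than colony size does.

1. Cross an edited clone, dissect fresh tetrads and incubate for three to five days at 25°C. Genotype the spores and repeat the growth measurements to catch wrong calls.
2. Grow wild type, cdc9-1 and the very isolates you scored to mid-log phase at 25°C. Shift one portion to 35°C and another to the temperature of rescue, each for three hours.
3. Immunoblot for Cdc9 with a loading control. If the doubles have more than cdc9-1, withhold the pathway claim.
4. Run cdc9-1 rad2Δ in the reader. RAD1 and RAD10 are poorer choices because they also serve recombination. Expect no rescue from rad2Δ, which counts against excision repair as the explanation.
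5. Add back RAD14, backcross and sequence the cdc9 allele. Rescue that survives add-back and separates from the deletion points to a suppressor. Rescue that follows the deletion and vanishes on add-back points to the deletion itself.

Is this certain to give you an answer? No. The blot shows whether ligase is retained, but cannot say why, and it misses suppressors that bypass the need for the enzyme. Step 5 is the first thing to try for tracing the cause, with no guarantee of resolving it.

You can still decide what to publish. Propose a pathway role only with depleted ligase, rescue by a second deletion and reversal on add-back. If ligase is retained, present the faster growth as associated with restored protein.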